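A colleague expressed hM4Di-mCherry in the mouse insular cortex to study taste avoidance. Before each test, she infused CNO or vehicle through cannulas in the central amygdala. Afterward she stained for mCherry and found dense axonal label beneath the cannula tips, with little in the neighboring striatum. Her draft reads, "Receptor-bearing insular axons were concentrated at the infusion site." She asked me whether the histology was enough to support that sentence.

It is enough. Staining a receptor fusion can mislead when the ligand is given systemically and the labeled axons are taken as the full list of affected outputs. The drug then acts on cell bodies, so it can reduce output even from branches that carry too little receptor to see. That design calls for a projection map from an unfused reporter.

Her CNO, however, went through cannulas into the terminal field. It acts on the receptor within reach of the infusion, so receptor location is exactly what she needs to know, and the fused tag reports it. A cell-filling reporter might reveal more insular axons elsewhere, but that would have no bearing on her sentence.

I advised her to finish the analysis in the usual way. She should confirm cell-body expression in the insula, plot each cannula tip on the atlas, check for labeled axons beneath it, and apply her planned placement criteria. She can then compare the CNO and vehicle sessions. The sentence can stay as written, with no extra tracing.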